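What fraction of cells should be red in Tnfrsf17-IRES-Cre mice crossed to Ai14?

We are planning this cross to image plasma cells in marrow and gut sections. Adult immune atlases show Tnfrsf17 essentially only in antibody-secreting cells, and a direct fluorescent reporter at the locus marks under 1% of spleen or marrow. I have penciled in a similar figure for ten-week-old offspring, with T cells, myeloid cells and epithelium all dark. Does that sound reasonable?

That estimate is likely to be low by a hundredfold or more. Expect essentially every leukocyte lineage to be red, along with organ parenchyma.

Tnfrsf17 is transcribed briefly in 4-cell and early 8-cell embryos and is off again by the blastocyst. Once Cre removes the STOP cassette in those cells, all their descendants stay fluorescent. The direct reporter looks clean because any protein it made that early has long since disappeared.

Here is how I would proceed with this or any replacement driver.

1. Before breeding, check the gene in transcriptomes of oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae and blastocysts, then through implantation and early post-implantation development. Never pool the stages. Do not stop at the blastocyst either, since Mct8-Cre leaves blastocysts unlabeled but marks virtually everything by midgestation.
2. Where you find early transcripts, plan for widespread or mosaic recombination, and regard any floxed gene as potentially deleted throughout the body.
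3. Test the first reporter litter before expanding. Compare blood and a non-lymphoid tissue with those of Cre-negative reporter littermates. Broad color only in carriers suggests embryonic activity. Color in pups without Cre suggests parental germline recombination or maternal carryover.
4. For your imaging, use the direct reporter. If you later need deletion or fate mapping, consider adult induction of CreERT2, validated with uninduced controls.
5. Validate the direct reporter by gating all fluorescent cells and confirming that they are CD138+TACI+. Split them by isotype, because IgG and IgM cells brighten as they mature while IgA plasmablasts are already bright. Cultured plasmablasts are too dim to be good positive controls, and fluorescence does not establish longevity.

The evidence for ubiquitous labeling rests on one Cre line with one sensitive reporter, and the timing is inferred from separate embryo transcriptomes. Alleles that recombine less readily may differ, so check each one in your own animals.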